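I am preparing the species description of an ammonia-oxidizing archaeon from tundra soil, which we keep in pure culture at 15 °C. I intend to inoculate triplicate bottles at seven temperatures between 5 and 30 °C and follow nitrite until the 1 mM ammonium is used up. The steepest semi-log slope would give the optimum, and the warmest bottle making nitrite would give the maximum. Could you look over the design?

Every bottle starts with cells grown at 15 °C, so none demonstrates sustained growth at a warmer temperature. In at least one cold-adapted soil archaeon, the initially fastest temperature can give slower rates with each transfer, and slightly warmer cultures can nearly stop after one. Both your numbers could therefore come out too high.

Carry the fastest and next warmer cultures through three passages to start with, each at its own temperature, transferring 20% v/v at 600–700 μM nitrite. Reject temperatures where rates keep falling, moving cooler if necessary. Publish the fastest temperature with stable rates as the optimum.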